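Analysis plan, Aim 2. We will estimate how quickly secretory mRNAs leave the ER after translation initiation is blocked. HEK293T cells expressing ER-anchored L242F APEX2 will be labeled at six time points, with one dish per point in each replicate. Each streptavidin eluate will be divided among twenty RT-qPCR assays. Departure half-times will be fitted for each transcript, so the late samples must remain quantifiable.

The customary labeling, 0.5 mM biotin-phenol with a minute of peroxide, limits RNA yield in these cells and would put our weakest time points at risk. Increasing that probe to 5 mM adds substantial off-target RNA, which the fits could mistake for transcripts remaining at the ER. Biotin-aniline at 5 mM increases recovery without that substantial increase, and a 10-second pulse sacrifices little yield. All half-times will therefore be fitted to samples loaded with 5 mM biotin-aniline (30 minutes, 37°C), pulsed with 1 mM peroxide for 10 seconds, and immediately quenched and extracted.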